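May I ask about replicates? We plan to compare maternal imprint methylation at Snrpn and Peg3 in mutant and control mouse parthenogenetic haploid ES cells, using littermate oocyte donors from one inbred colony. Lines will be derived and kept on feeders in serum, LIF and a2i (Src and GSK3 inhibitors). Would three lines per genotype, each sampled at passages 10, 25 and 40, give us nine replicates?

Genetic background is the usual concern, but inbred littermates deal with that.

Repeated samples from a line aren't independent, so you have three replicates. More seriously, pooling them assumes that the derivation medium holds an inherited mark steady indefinitely. Where marks erode slowly, time in culture becomes a hidden treatment.

Androgenetic haploid mouse cells left in serum plus a2i lose paternal methylation at H19 and IG-DMR, probably because of the serum. Whether your maternal marks behave similarly is only a suspicion. If they do, late samples will read low, and fading controls could conceal a real mutant defect.

Before fixing the design, pilot the regimen that works for androgenetic lines. Keep feeders, LIF, 1.5 µM CGP77675 and 3 µM CHIR99021 from blastocyst plating. Begin in 15% serum, as androgenetic outgrowths fail to passage without it. After one or two passages, split each control line, moving half permanently into serum-free N2B27. Bisulfite-sequence your loci early and late in both halves. If the suspicion holds and the remedy transfers, only the serum half should decline. In that case, switch every line early and compare genotypes at matched passages.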